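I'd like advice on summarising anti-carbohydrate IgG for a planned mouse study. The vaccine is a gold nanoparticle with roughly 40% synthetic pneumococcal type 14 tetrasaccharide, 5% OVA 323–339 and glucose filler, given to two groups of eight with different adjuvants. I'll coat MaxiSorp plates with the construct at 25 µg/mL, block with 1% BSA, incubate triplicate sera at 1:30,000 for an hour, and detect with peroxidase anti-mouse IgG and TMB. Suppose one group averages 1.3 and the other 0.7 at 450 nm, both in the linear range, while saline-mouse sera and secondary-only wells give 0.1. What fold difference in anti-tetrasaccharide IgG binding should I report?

I'll take off the background first, which leaves 1.2 and 0.6. Both are in the linear range at the same dilution, so their ratio is meaningful, and the saline sera show that ordinary mouse IgG isn't sticking appreciably.

What gives me pause is that the coating is also the immunogen, so antibodies to the OVA peptide would count too, and saline sera wouldn't expose them. How much would it take? To turn a true 1.5-fold difference into the observed one, peptide antibodies would have to supply a quarter of the stronger group's signal and none of the weaker group's. To erase the difference, they would have to supply half. OVA 323–339 can elicit antibodies, but it is chiefly a T-helper epitope, here outnumbered eight to one by a repetitive glycan well suited to engaging B cells. At 1:30,000, I'd expect it to contribute a minor share, and any share that scales with the overall response leaves the ratio unchanged.

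The glucose filler and linker seem less likely still, since glucose is poorly immunogenic and the linkers lie mostly beneath the sugars. Wells coated with particles lacking the tetrasaccharide would cheaply confirm both points.

I'd report about twofold higher anti-tetrasaccharide IgG binding, calculated as (1.3 − 0.1)/(0.7 − 0.1) = 2.0, with an interval based on the eight mice per group. I'd describe it as background-corrected binding to the tetrasaccharide particle at 1:30,000, since the signal reflects both antibody amount and avidity.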